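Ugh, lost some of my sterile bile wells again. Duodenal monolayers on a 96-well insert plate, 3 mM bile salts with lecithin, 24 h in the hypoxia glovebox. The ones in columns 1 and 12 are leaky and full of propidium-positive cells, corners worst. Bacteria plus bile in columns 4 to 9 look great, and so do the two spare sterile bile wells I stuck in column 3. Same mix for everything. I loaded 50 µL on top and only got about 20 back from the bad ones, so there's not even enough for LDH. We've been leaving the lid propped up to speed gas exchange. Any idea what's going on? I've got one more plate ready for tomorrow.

It's almost certainly evaporation. Going from 50 to 20 µL takes your bile from 3 to about 7.5 mM and raises osmolality 2.5-fold, which is plenty to kill cells. Corners dry fastest with the lid propped, and your healthy sterile wells in column 3 show that the mix is fine without bacteria.

For tomorrow, close the lid and put the plate in a loosely covered box with wet towels or a water tray, away from the fan. Pre-equilibrate the media in the glovebox overnight, inside that humid box, so you don't need the lid up. Raise the apical volume to 75 to 100 µL if the inserts allow, with the matching basal volume. Fill the outer ring with sterile PBS and scatter sterile and bacterial wells across the inner 60. If you need the edges, a gas-permeable seal helps, though it still needs humidity.

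To confirm it tonight, put 50 µL per well in two spare plates, one propped and one closed and humidified, then compare corner and centre volumes in the morning. Aim for under 10% loss. If you can't get there, shorten the exposure. Leaky monolayers can also drain downwards, which this test sidesteps.

Don't read the old plate as bacterial protection, since treatment and position were confounded. Your 20 µL is enough for a luminescent LDH assay if you want it, but correct for the volume lost.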